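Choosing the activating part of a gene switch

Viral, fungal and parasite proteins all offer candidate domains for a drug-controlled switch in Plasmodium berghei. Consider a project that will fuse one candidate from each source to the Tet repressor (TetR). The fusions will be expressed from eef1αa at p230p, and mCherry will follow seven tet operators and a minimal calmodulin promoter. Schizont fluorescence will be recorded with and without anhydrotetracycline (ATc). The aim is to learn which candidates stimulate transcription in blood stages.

The deciding measurement is each fusion's excess over TetR alone. In P. berghei schizonts with this arrangement, TetR lacking any activation domain can give about as much signal as an ATc-repressible fusion, even a fusion that works in Toxoplasma gondii. Other fusions do exceed TetR alone. Both kinds respond to ATc, because the drug removes the whole protein from the operators, so repression cannot separate them.

The baseline is not operator-independent promoter leak, and a no-operator reporter therefore cannot stand in for it. Operator-bound TetR itself is the likely source, although this has not been tested directly. The following comparison is informative whatever the cause.

1. Make a TetR-only cassette alongside the three fusion cassettes, keeping the driving promoter and reporter identical. This costs one extra line.
2. Integrate each as a single copy at p230p and clone by limiting dilution, so that copy number and position do not distort the comparison.
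3. Include wild-type parasites for background, a no-operator reporter for leak and a constitutive reporter as a positive control.
4. Give infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours. Keep an untreated group for each line.
5. Culture for 14 to 24 hours, using 1 μg/ml ATc for parasites from treated mice and none for the rest.
6. Purify schizonts on Nycodenz and stain with Hoechst 33342 for 15 minutes.
7. Collect 10,000 events by flow cytometry, gate schizonts on Hoechst and record mean mCherry fluorescence.
8. Perform three independent experiments, and test each untreated fusion against untreated TetR alone.

Output depends on protein abundance as well as activity. A fusion that only matches the control could carry an active domain but be scarcer, so its domain is classed as unproven rather than inactive. Carry forward into the switch only those candidates that give significantly more fluorescence than the TetR-only line.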